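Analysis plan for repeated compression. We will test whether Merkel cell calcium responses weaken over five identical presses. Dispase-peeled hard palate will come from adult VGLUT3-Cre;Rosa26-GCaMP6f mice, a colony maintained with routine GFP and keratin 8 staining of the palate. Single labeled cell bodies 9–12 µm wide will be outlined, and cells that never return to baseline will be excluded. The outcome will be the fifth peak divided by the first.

These traces will be interpreted as Merkel cell responses. Misattribution is a concern with Atoh1-CreERT2, whose oral label falls mostly on other cells that can respond to compression, and with scattered gingival cells under VGLUT3-Cre. Our recordings involve neither. In hard palate, nearly every VGLUT3-Cre-labeled cell is keratin 8-positive, and the colony's routine staining already covers that check. No further identification step is needed. We will calculate the ratio for each retained cell, average within each mouse, and test whether the mean across mice is below one.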